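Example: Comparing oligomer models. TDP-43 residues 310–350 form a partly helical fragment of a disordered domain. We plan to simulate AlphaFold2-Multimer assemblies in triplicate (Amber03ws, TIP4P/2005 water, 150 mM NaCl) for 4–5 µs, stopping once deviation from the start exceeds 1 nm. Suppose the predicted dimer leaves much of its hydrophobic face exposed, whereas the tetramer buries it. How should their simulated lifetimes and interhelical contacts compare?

The main competition is between hydrophobic packing and the freedom that the chains gain by fraying and separating. As a rough estimate, a dimer with a small interface is held by only a few kT and should rearrange or part within tens to hundreds of nanoseconds. A tetramer gives each helix two or more neighbours. An extra 3–5 kT in the escape barrier would lengthen its life roughly 20- to 150-fold, bringing it into or beyond your 4–5 µs window.

The force field could misjudge helicity, since partial helices fold and fray over tens to hundreds of nanoseconds, well within a run. However, Amber03ws with TIP4P/2005 was balanced for disordered and partly helical proteins, and both assemblies contain the same sequence. A modest bias would shift both lifetimes in the same direction. Reversing their order would require an error large enough to erase the benefit of the buried core, which is unlikely.

The stopping rule also needs a definition. About half of your 41 residues are flexible, and if they move 1.5 nm, they alone contribute about 1 nm to the overall RMSD. Fit and measure on the helical backbone, roughly residues 320–341, so that tail motion does not end a run. Check contacts at each stop, because crossing the threshold can mean repacking as well as dissociation.

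I would expect the dimer to slide, lose its predicted contacts and usually cross the cutoff early, probably within about a microsecond. The tetramer should last considerably longer, with some or all runs reaching the end. It should retain more contacts per helix, particularly among the buried methionines, leucine and tryptophan, while its ends fray. Compare contacts per chain over matched intervals, and report surviving runs as lower limits on lifetime. That outcome would support the tetramer as the more persistent packing model, although it would not establish which oligomer is most populated in solution.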